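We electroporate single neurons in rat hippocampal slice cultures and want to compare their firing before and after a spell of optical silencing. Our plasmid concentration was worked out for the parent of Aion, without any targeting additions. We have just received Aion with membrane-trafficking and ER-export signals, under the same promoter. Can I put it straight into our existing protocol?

Start at about a quarter of your usual DNA concentration. Better surface delivery means less expression is needed, so keeping the old dose may add burden without improving silencing. Excess trafficking-enhanced Aion can disturb fly behaviour before activation, although whether rat neurons suffer similarly is uncertain.

Before any activating light, compare resting potential, input resistance and evoked firing with marker-only neurons. Suppressed spiking under light does not prove the cells began healthy. If their baseline is abnormal, exclude stray light and dilute further. Add DNA only if it is normal and silencing falls short.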